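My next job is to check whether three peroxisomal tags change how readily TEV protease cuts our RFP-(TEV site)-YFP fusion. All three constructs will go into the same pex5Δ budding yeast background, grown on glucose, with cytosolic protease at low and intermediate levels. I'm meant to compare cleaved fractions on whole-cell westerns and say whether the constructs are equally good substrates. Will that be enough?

I should run the westerns as planned and quantify the cleaved fraction in each lane. That measures the very thing I've been asked about.

I'd hesitate if I were using protection from cleavage to rank import speed. When import competes with TEV protease, quick and slow tags can look alike on a blot, going by one reporter whose bands weren't measured, even though the RFP ends up distributed differently. That job would call for imaging and a protease-free check.

These cells lack Pex5p, however, so on glucose the PTS1 reporters all stay in the cytosol with the protease. There is no import difference for the blot to conceal, and measuring peroxisomal RFP would add nothing.

I need only the ordinary precautions: matched growth and reporter expression, rapid quenching, a no-protease lane, unsaturated bands and independent cultures. I'll compare at a protease level that gives partial cleavage, since complete digestion would erase any difference. If the fractions agree within the scatter of the replicates, I'll treat the three constructs as comparable substrates.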